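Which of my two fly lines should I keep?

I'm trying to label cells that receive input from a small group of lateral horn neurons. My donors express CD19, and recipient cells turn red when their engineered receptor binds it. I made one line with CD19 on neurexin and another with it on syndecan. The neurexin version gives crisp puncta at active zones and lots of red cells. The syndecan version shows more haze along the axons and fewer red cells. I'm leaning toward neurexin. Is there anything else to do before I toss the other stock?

Keep both for now, because neither crisp puncta nor a big yield tells you which is accurate. Neurexin fusions are prone to labeling neurons that aren't partners. The likely reason is that some ligand stays outside synapses, and synthetic Notch fires wherever it meets it. Syndecan can look messy and still be selective.

You need a place where you can spot a wrong cell on sight, and the antennal lobe gives you one.

1. Check that your CD19 ectodomain is at syndecan's amino terminus. Also get a neuronal synaptobrevin version, with the ectodomain following the transmembrane segment. Use the receptor with the neuroligin intracellular domain.
2. Drive each ligand in one or a few olfactory receptor neuron classes. Put the receptor in a broad set of projection neurons only, since local interneurons would hide the dendrites. Make sure your red reporter is membrane-bound.
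3. Count red uniglomerular neurons that arborize outside the donor glomeruli, and do the same in siblings without the driver. Drop any ligand that gives more than the siblings do. This is the step that matters most. Don't count multiglomerular neurons as errors, but record them separately.
4. See whether you get roughly the known number of true partners. A whole group can be missed, so stain for the tagged receptor before believing a blank.
5. Try one and two ligand copies. With synaptobrevin, a second copy can take a partner from invisible to present in most lobes. Redo step 3 at the higher dose.
6. Take the survivors back to the lateral horn and report how often each partner appears per hemisphere. Watch for syndecan collecting in cell bodies or labeling your donors.

This advice rests on a handful of glomeruli, and not every lab sees the same thing, so also check cells you know your neurons don't synapse onto. Anything new still needs EM or paired recordings.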